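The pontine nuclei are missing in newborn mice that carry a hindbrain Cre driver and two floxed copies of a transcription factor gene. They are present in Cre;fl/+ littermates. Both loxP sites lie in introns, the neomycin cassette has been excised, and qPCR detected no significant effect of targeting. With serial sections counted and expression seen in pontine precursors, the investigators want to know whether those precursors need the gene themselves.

Follow the protein. Let a wild-type copy supply one unit and an unrecombined floxed copy supply h units. Within the Cre lineage, controls then make 1 and mutants make 0. Everywhere else, controls make 1 + h and mutants make 2h.

The difference is confined to the lineage only when h is about 1. Near h = 0, the mutants are effectively whole-body nulls. That remains possible here, since intronic insertions can disrupt expression without a cassette, and qPCR does not measure protein.

The genotype that exposes h is Cre-negative fl/fl. Breed it from heterozygotes, expecting 25% and checking embryos if weanlings are scarce. Score its nuclei beside stage-matched fl/+, Cre;fl/+ and Cre;fl/fl animals. While precursors remain, probe adjacent sections for transcript and protein, excluding paralog cross-reaction. Transcript without protein implies low h, as do known null defects elsewhere.

Normal protein and anatomy support a requirement in the reporter-mapped lineage. With partial loss, only the extra damage belongs to Cre. Equal loss means a constitutive hypomorph, whose site of action awaits a better allele or tissue-specific rescue.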